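When does a negative result merely reflect a failed delivery? Lipid released by cultured cells can reach recipients in unfiltered medium, yet fail to appear across a fine-pored insert, possibly because the particles carrying it are too large.

In drinking-water biofilms, dye can light up only the shells of cell clusters, so that biomass is underestimated. It probably penetrates poorly. Each method takes for granted a crossing that may not occur.

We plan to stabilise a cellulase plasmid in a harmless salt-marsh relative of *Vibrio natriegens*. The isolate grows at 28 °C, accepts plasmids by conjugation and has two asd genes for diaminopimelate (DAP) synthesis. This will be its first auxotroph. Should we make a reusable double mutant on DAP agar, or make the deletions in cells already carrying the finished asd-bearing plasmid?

The first route stakes survival on an untested crossing, and permeability differs between organisms. DAP must pass the envelope as lipid must pass the insert, or dye the cluster. If it fails, mutants will die and the isolate will seem hard to edit.

DAP apparently fails to rescue *V. natriegens* itself, perhaps for want of import. For a relative this is only a suspicion, but it favours the second route. Establish constitutive asd, lacking any guide target or homology arms, before removing the last chromosomal copy. Alongside, edit empty-vector cells on 0.25 g/L DAP. Verified mutants there would demonstrate rescue, whereas mutants only among complemented cells would argue for always keeping a working gene present.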